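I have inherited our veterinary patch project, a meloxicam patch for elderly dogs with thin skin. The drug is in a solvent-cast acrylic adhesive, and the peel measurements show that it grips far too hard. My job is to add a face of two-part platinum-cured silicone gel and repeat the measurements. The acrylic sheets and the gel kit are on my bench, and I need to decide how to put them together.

Laminating precured gel could leave it stuck to the dog, because it bonds poorly to acrylic. I will coat the liquid straight onto the matrix and cure it there for 20 minutes at 80 °C. Leftover solvent and thin coats can both spoil curing, so I need under 1% residual solvent and 15–20 mg/cm² of silicone, with 10 being borderline. These settings are unproven for my formulation, so I will peel trial pieces to look for transfer, then check meloxicam content and release.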